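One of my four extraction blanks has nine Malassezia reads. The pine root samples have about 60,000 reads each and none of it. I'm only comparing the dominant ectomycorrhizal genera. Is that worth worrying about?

No, that won't affect your comparison. Malassezia is a common skin yeast, and nine reads in one blank is typical of trace contamination from handling or reagents. It's absent from your roots and isn't ectomycorrhizal, so there's no need to re-extract or subtract anything.

As long as the blanks don't also contain appreciable counts of your dominant genera, carry on. Keep them with the deposited data, and note in your methods that one of four extraction blanks contained nine Malassezia reads, with none detected in the samples.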